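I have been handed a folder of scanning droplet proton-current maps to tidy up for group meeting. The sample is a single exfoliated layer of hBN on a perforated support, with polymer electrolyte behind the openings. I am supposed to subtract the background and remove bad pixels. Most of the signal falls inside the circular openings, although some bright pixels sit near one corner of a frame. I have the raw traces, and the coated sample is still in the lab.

My first instinct is to call everything outside the circles background and delete the bright corner. That assumes protons have no way out from there, though. A wrinkle would leave a cavity under the hBN, and if it ran to an opening, protons could cross the sheet and reach the polymer along it. Deleting those pixels would erase transport, while averaging them in would make me subtract too much.

So I need AFM height and adhesion images of the sample as it is now, since coating adds wrinkles. I must image beyond that corner, because the relevant opening could be the next one over.

I will average the settled end of each trace, check wetting from the current between the barrels, and lay the result over the AFM. Bright pixels along a ridge leading to an opening get their own category. Any without a connection get examined for damage or leakage. Only flat support away from ridges and rims goes into my background.

At the meeting I should say that this route has rarely been observed, and that water in the cavity is only the likely explanation.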